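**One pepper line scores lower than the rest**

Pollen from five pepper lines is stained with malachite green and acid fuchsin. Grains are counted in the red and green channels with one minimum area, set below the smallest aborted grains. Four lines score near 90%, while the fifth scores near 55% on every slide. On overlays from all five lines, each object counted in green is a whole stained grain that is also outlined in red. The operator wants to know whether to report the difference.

**Assessment.** A shared minimum area causes trouble when viable grains carry small fuchsin-stained blobs, probably extruded cytoplasm, that are counted in green but not in red. Affected genotypes then score too high and can make an unaffected one look poor. The remedy in that case is to lift the green minimum to just below the smallest viable grain.

Here, the overlays show that every green detection is a whole grain included in the red total, in the high-scoring lines as well as the low one. No extra particles are entering the viable count, so a second cutoff would have nothing to remove.

**Action.** Keep the existing settings. Sum the counts over enough images to reach about 1,000 grains per sample, and calculate 100 × green count / red count. Make the routine comparison with manual scores for each line, then compare lines using replicate plants. Report the fifth line as having lower viability by staining. Whether its stained grains can grow pollen tubes is a separate question that requires a germination test.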